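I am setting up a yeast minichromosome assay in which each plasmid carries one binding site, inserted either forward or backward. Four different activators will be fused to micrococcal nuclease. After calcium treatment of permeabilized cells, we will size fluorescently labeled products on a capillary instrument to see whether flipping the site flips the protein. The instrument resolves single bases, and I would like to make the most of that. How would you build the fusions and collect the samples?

Cut positions report where the nuclease can reach from the tagged terminus, however finely you size the products. Dropping to eight linker residues therefore need not narrow your peaks, and may abolish them if that terminus is distant from DNA.

Give all four fusions roughly 33 residues, counting an intervening 3×FLAG. Tag the end nearest DNA, and switch ends if both flanks are cut. Support for this design is limited, so confirm cleavage for each activator. Score the flip after about 30 seconds in calcium, and independently check any late peaks away from good motifs.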